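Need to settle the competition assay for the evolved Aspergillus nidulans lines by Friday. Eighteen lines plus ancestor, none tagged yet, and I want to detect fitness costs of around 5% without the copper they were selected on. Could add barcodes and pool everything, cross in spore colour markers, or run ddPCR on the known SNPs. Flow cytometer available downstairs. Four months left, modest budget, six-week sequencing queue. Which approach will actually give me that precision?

Use ddPCR on the known SNPs, competing each line against the ancestor. It avoids the queue, tagging effects and crosses that would reshuffle your evolved mutations.

Mix conidia 1:1 and run six replicates without copper through three or four transfers, moving at least 100,000 spores each time. Measure the start and end, about 220 reactions. A 5% cost per transfer shifts 50% to about 45% after four, which ddPCR can resolve, and a cost per generation shifts it further. Culture variation will set your limit, so pilot two lines and validate each assay on known mixtures.

Price the probes before Friday, using shared SNPs where possible. If they're too expensive, make one fluorescent ancestor and count conidia downstairs, competing it against the untagged ancestor to correct for marker cost.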